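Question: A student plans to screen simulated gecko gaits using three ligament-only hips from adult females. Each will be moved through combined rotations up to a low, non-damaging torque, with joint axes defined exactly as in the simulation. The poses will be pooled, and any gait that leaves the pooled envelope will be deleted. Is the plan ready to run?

Model answer: Mismatched coordinates are the obvious worry, but both datasets use the same axes.

The weak step is turning the extremes of three gently handled specimens into a rule for a species. Such extremes depend on who was sampled and how hard they were pushed. A fourth individual exceeds three others on a given limit a quarter of the time, even without bias. The screen therefore risks deleting gaits that geckos really use.

A ligament-only range is not a guaranteed upper bound. Limited evidence shows that ordinary salamander walking can pass it by about 20° in hip extension, for unresolved reasons. In geckos this is a suspicion, which biplanar X-ray video of whole strides would test.

The student should replace automatic deletion. Record each gait's angular distance from the nearest sampled pose, compare that with the differences among the three hips, and report the screen with both measured and widened limits. Reject only gaits that make bones overlap, pull the joint apart, or lie far beyond plausible variation.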